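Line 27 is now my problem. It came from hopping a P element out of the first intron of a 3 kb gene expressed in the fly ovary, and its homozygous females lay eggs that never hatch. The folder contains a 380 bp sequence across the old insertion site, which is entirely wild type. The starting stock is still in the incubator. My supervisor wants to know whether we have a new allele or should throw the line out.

Lines like this arise when transposase cuts out the element and the cell repairs the break. The site can end up perfect while a few bases are gained or lost 1–2 kb away. Repair is only the presumed cause, and nobody can give me a frequency, but a 380 bp read could never reveal such damage. The line stays for now.

I'll take DNA from homozygous adults and tile the whole gene and promoter with overlapping PCRs, going at least 2 kb to either side of the insertion. Every product gets sequenced, however normal its size. I'll do the same for the starting stock, our background strain and sibling lines so that I can discount inherited polymorphisms. Anything peculiar to line 27, even in an intron, needs confirming in a second PCR.

Meanwhile I'll cross it to a spanning deficiency and an independent allele. Sterility over both would implicate this gene, which I'd then test by rescue. Fertility over the deficiency would give me real grounds to look elsewhere.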